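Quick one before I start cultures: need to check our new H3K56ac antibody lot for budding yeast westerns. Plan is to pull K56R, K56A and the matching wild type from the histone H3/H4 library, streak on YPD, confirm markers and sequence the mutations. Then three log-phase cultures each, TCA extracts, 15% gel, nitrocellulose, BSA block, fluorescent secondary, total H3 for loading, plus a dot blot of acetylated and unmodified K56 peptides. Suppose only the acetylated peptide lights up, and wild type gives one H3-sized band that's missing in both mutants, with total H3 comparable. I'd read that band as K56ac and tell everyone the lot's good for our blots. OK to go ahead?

The main way an H3K56ac antibody misleads is by recognising another acetylated lysine on H3, such as K9, which would give a band in exactly the same place. That is most dangerous when the intended mark is rare. In growing budding yeast, however, nearly all new H3 is acetylated at K56 and stays so until after replication, so a rough estimate for a log-phase culture is a tenth to a third of total H3. Competing sites cannot outnumber that by orders of magnitude. More directly, both mutants retain those other lysines, so appreciable cross-reaction should leave a band in their lanes.

Another possibility is that the antibody recognises the region around K56 regardless of acetylation, and that both substitutions simply destroy its epitope. The mutants alone would not exclude this, but your dot blot addresses it. Unmodified K56 probably exceeds the acetylated form by only about two- to tenfold in these extracts. For it to account for much of the band, binding would have to be strong enough that you would expect a visible unmodified spot beside a clear acetylated one.

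The band could also vanish because the mutants yield less histone or because such a small protein transfers poorly, but comparable total H3 argues against both. Shifts in cell-cycle distribution might alter other acetyl marks modestly, yet are unlikely to erase them in both strains. TCA stops deacetylases and proteases quickly, and sequencing covers the chance of a library mix-up.

Go ahead as planned. If the results come out as you describe, I would be confident that the band is K56ac, and I see little risk in telling everyone that the lot is good for your budding yeast westerns.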